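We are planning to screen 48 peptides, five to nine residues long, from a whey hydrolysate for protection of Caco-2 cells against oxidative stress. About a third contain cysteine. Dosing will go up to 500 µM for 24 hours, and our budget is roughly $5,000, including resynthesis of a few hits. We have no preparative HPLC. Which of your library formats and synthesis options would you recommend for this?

I'd choose a small-scale library of individual peptides, crude or desalted, with mass confirmation and exchange from trifluoroacetate (TFA) to acetate or chloride. At 500 µM, residual TFA and cleavage scavengers can harm cells or distort antioxidant readings. I can't quote catalogue options or prices, so treat these figures as budget targets.

- Allow about $3,000 for the library, at 3 to 5 mg each, split between two tubes. One millilitre at your top dose takes roughly 0.4 mg.
- Leave the termini free, to match the peptides in the hydrolysate.
- Have the cysteine peptides packed dry under inert gas, then dissolve them fresh.
- Reserve about $1,500 for three to five hits at 95% purity or better, 10 to 20 mg each, with salt exchange and net peptide content. The remainder covers shipping and repeats.

A fully purified library is better if the quote fits, since you can't purify in house. If salt exchange is too expensive, freeze-dry two or three times from 5 to 10 mM HCl yourself, or screen at 100 µM with a matched sodium TFA control.

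Otherwise, screen at 20, 100 and 500 µM, including peptide-only wells for toxicity. If a peptide with a terminal cysteine is toxic, its free ends may be responsible, which purification won't fix. Judge it at the lower doses, or compare an acetylated, amidated version to check. Wash before adding the oxidant and benchmark against N-acetylcysteine, because cysteine peptides may win simply by consuming peroxide in the medium. Only count a hit once the purified material repeats it.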